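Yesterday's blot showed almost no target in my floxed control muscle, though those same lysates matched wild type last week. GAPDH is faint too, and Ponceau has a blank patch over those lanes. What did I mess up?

You most likely trapped an air bubble or had poor contact between gel and membrane. The blank Ponceau patch means protein didn't transfer there, which explains both weak bands, so your lysates are probably fine.

Rerun the same samples, since reprobing or normalizing to that GAPDH won't rescue this blot. Wet the membrane evenly, using methanol first if it's PVDF, and keep it wet. Assemble the sandwich with plenty of buffer, roll out each layer, and replace flattened sponges if the cassette feels loose.

Check Ponceau before blocking. If the patch returns in the same place, inspect the cassette or electrode plates. If the weakness follows those samples into different lanes, remeasure their protein and use a fresh aliquot.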